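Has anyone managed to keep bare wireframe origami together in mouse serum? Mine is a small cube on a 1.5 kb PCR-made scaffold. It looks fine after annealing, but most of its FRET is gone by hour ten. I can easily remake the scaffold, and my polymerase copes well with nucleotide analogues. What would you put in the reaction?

Use α-thio-dNTPs, but only at about 15–20%. Try 40 µM thio plus 160 µM normal nucleotide for every base. The resulting nuclease-resistant linkages should roughly double the fraction intact at ten hours. What your polymerase copes with is a misleading guide, since folding breaks down sooner. By 35% some scaffold stays unfolded, and 50% gives malformed, easily digested particles despite decent yields. Don't expect more staples to fix that. The optimum is approximate and untested for your cube, so check neighbouring levels against unmodified scaffold by AFM and serum FRET.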